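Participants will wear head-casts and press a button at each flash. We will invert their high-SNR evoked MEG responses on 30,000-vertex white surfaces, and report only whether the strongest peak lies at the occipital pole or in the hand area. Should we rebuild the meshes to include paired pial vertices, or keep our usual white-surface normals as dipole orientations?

Comments: One boundary is standing in for the direction of current. A stand-in can be wrong however finely it is computed, and estimates built on it inherit the error. That is probably why refining white-surface normals, a change of about 10°, doesn't improve fit, whereas vectors linking white and pial vertices, about 25° away, usually do.

Changing method can move peaks by roughly 5–14 mm. Your two regions, however, are many centimetres apart, so such a shift cannot carry a peak from one to the other. Keep the normals.

1. Decimate the white surface as usual.
2. Compute lead fields from its normals and invert.
3. Record which region contains each participant's peak.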